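A parasitologist would naturally assume that washing out hydroxyurea lets cells divide again. But after a week at high dose, juvenile liver flukes still have few dividing cells days later, possibly because those cells are dead. Demand that a stem-cell gene rebound, and you may discard a real one.

A cell biologist might equally trust a familiar cytokine dose. On serum-free brain vessel cells made from stem cells, it tears holes in the layer it should merely inflame, for unknown reasons. Both people intend to change what cells do, and risk losing the cells.

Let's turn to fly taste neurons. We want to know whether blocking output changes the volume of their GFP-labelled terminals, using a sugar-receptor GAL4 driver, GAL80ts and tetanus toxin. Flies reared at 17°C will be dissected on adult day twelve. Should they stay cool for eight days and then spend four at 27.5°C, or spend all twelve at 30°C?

The second option promises thoroughness, but it loads the cells we measure harder and three times as long. Wear mounts with both, and can masquerade as the effect we wanted. Toxin stands where the drug and cytokines stood, and the terminals are the vulnerable tissue. If they deteriorate, we would probably record a smaller volume and decide that output sustains them.

In olfactory neurons, tetanus toxin is known to damage axons, especially at high expression and in young adults. That age effect adds a remedy our other cases wouldn't suggest, which is waiting. For taste neurons, damage is a suspicion, so start with eight days at 17°C and four at 27.5°C, and pilot a few ages, temperatures and durations around that. Examine axons blind for beading, breaks and loss, alongside inactive-toxin flies. Test the block by recording downstream responses to sugar, and keep the gentlest condition that stops transmission.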